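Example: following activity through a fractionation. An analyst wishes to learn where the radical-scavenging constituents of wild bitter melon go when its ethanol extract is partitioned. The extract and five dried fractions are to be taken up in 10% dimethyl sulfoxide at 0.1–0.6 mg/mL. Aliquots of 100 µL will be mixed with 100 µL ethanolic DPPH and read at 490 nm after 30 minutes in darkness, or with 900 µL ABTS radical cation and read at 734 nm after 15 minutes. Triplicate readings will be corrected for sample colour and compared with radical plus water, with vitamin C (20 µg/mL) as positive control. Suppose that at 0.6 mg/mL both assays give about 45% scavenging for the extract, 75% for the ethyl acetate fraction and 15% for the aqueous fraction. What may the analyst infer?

Let's first check the comparison, because our samples contain dimethyl sulfoxide and the radical control contains only water. Could the solvent be scavenging? It ends up at 5% in the DPPH assay and 1% in the ABTS assay. Although it traps hydroxyl radicals well, it reacts negligibly with these stable radicals. Every sample also contains the same amount, so the aqueous fraction's 15% roughly caps any shared solvent contribution, and it cannot explain a 60-point gap. A vehicle blank would refine that lowest figure without changing the order.

Next we separate potency from recovery. We tested equal dry masses, so a bulky, weak fraction could still hold a sizeable part of the total activity. To apportion that, we would need fraction yields and potencies from the concentration series.

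With sample colour corrected and both assays agreeing, we can infer that radical-scavenging constituents are enriched in the ethyl acetate fraction and depleted in the aqueous fraction, per unit mass, relative to the extract. That points to moderately polar compounds, plausibly phenolics, though it does not identify them. Of the fractions described, ethyl acetate is the one we should separate further.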